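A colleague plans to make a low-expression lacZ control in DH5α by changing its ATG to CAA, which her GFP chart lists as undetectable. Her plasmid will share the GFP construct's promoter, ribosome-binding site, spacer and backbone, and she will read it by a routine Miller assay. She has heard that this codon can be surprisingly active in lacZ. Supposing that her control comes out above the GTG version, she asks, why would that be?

What she has heard is correct. On plasmids in DH5α, CAA yields no detectable GFP but more lacZ signal than GTG does, with all of those parts shared. Even the canonical starts can shift about twofold relative to one another under these conditions, although ATG stays first and TTG is at least as strong as GTG.

The reason is unsettled. One candidate is a nearby in-frame start that keeps translation going, and the lacZ construct that behaves this way has an ATG at codon 3. Differences in assay and growth phase could contribute too. She should present none of these as the explanation, and she can obtain a good control without resolving the matter.

The plan should be revised as follows. First, she should read roughly ten codons before and after her start and mark each in-frame ATG, GTG or TTG, looking especially at codon 3.

Second, she should make five plasmids that differ only at the start, carrying ATG, TTG, GTG, CAA or TAA. The stop codon shows how much activity remains when the intended start is disabled.

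Third, she should confirm three clones of each by sequencing, harvest all fifteen cultures at one growth phase, and express their Miller units as fractions of the ATG mean. Substantial activity with TAA or CAA would give her grounds to suspect a second start, though it would not identify one.

Finally, she should set these fractions beside the chart. If they agree well enough for a control, she can draw weak candidates from it and assay the one she selects. If they conflict, or nothing is at the level she needs, she should put N at all three start positions, pick pale colonies on X-gal, and quantify and sequence them.

The recommendation is to build the five plasmids now and assign the role of low control only to a clone with low measured activity.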